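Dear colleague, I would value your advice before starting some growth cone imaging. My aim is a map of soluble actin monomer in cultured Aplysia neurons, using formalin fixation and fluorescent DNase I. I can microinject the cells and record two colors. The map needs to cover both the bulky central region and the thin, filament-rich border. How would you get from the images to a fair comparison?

Inject fixable 10 kD fluorescent dextran and express DNase I relative to it, since raw staining largely reflects thickness.

Then find out how much staining can be washed away, which that ratio cannot tell you. Cultured Aplysia cones lose most border staining when extracted alive, but their centers lose proportionally less. Retained signal thus does not account for an enriched border, despite all the filaments there.

Fix one coverslip before permeabilizing it. Treat a living sister culture for 3–5 minutes with 1% Triton X-100 in a cytoskeleton-stabilizing PIPES buffer of roughly 1000 mOsm containing phalloidin and Taxol, then wash and fix it. Stain both with 5 µg/mL DNase I, use identical imaging and subtract background. In each region, divide mean extracted intensity by mean fixed-first intensity.

Keep the ordinary dextran ratio when these fractions are low or similar. If they are neither, publish them with the map. Surviving detergent does not prove that a signal is spurious, so extend the extraction and check overlap with a detergent-resistant mitochondrial marker before making any correction.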